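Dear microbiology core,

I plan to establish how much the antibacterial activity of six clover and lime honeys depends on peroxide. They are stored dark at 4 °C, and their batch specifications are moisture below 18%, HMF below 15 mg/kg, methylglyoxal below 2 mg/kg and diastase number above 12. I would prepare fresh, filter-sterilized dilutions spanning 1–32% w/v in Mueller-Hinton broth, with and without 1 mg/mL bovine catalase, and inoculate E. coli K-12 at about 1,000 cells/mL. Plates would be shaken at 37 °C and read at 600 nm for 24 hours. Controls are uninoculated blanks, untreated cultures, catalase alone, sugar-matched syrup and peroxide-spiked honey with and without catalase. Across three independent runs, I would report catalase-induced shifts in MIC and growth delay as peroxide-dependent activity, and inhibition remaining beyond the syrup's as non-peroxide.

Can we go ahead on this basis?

The split between peroxide and non-peroxide activity rests on catalase removing peroxide for the whole incubation, so let us start there. Diluting honey activates glucose oxidase, which generates peroxide over hours, whereas a spike tests removal mainly at the start. If catalase faded overnight, we could mistake late peroxide for another antibacterial agent. However, 1 mg/mL is roughly thousands of units per millilitre, a large excess over what honey should demand. The broth moderates acidity, and the spiked honey would expose immediate inhibition of the enzyme. Even a small surviving fraction should keep up.

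Could we instead lose the peroxide activity before measuring it? Heat and light damage glucose oxidase, but cold, dark storage, low HMF and preserved diastase all argue against mistreatment. The dilutions are fresh, the soluble enzyme should pass through an ordinary sterilizing filter, and shaking supplies oxygen. A dense culture could consume peroxide with its own enzymes, but 1,000 cells/mL offers little collective protection. That inoculum suits the question, although the MICs will be specific to these conditions.

We should also ask whether catalase could rescue growth for another reason. Added protein might feed the cells or mop up methylglyoxal, but the broth is already rich in peptides, catalase alone is tested, and methylglyoxal below 2 mg/kg is far too low to matter. Gluconic acid will still form when peroxide is removed, but any resulting inhibition properly belongs in the non-peroxide category, which names no particular agent. The syrup accounts for osmotic effects, and the blanks cover honey colour. If catalase pushes an MIC above 32%, we simply have a lower bound on the shift, with growth delay still informative.

None of these risks looks large enough to justify altering the design. I am fairly confident that it will measure peroxide dependence for these honeys against this strain, and I would go ahead as planned.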